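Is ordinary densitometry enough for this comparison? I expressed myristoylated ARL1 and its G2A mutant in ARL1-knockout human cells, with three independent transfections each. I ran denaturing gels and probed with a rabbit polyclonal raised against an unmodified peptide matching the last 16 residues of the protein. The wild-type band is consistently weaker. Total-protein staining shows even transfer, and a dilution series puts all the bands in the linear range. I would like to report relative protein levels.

Yes, ordinary densitometry is appropriate. A weak band from a myristoylated protein deserves suspicion when the serum was raised against an unmodified peptide near the N-terminus. Such a serum can barely detect the lipidated form, even on a denaturing blot and even if its peptide leaves out Gly2, although it is unknown how many sera behave that way.

Your immunogen is the last 16 residues. In the unfolded protein, that region is at the opposite end of the chain from the myristate, and it is identical in your two constructs. The serum should recognize both equally, so you do not need a second antibody or special modified standards.

Subtract local background from each band and divide by the total-protein signal for its lane. Calculate the ratio of wild type to G2A for each independent experiment, then report the individual ratios with their average and spread. You can read the weaker band as less wild-type ARL1 in those lysates. As with any transfection, account for delivery efficiency before attributing the difference to protein stability.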